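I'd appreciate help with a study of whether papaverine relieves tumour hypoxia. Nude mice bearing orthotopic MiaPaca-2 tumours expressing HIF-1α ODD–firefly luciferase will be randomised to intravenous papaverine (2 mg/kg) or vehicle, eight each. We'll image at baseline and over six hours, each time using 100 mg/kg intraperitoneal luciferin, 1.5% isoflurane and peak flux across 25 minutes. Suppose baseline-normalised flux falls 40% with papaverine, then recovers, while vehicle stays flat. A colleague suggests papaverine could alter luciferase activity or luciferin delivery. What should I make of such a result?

Light output depends on reporter abundance, luciferin, ATP and oxygen. Papaverine inhibits mitochondrial complex I, so it can lower oxygen consumption, raise tumour oxygen and accelerate ODD-dependent degradation. A reversible fall fits this mechanism and the drug's short life. Extra oxygen would, if anything, help the light reaction and understate the effect.

Direct interference would require losing about 40% of luciferase activity. The dose is only about 6 µmol/kg, and papaverine is heavily protein-bound, so free concentrations are roughly micromolar or lower and falling. It would have to be a potent luciferase inhibitor, which nothing here suggests. ATP would likewise have to fall drastically, since it normally sits well above the enzyme's Km.

Delivery is the more credible concern, because a vasodilator can divert blood from a tumour or alter peritoneal absorption. However, taking the peak across 25 minutes accommodates shifts in arrival time, so peak tumour luciferin would need to fall by at least about 40%. The haemodynamic effects of this bolus should be modest and concentrated in the first minutes. A sustained perfusion loss that large is unlikely, and would also stabilise the reporter, partly offsetting the dimming.

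The likeliest reading is that papaverine transiently relieves tumour hypoxia, particularly if the fall persists beyond the first post-injection scan. The 40% describes reporter signal and cannot be converted directly into oxygen tension or hypoxic fraction. Tumours expressing luciferase without the ODD, imaged identically, would answer the colleague directly and should show no comparable dip.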